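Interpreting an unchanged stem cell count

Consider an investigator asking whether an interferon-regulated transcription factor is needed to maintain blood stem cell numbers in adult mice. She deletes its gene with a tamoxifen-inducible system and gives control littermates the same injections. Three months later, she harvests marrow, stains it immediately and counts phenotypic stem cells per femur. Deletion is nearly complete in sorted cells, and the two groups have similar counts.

An unchanged count deserves suspicion when it comes from cells expanded in an albumin-containing medium such as SFEM. Such cultures produce differentiated cells and inflammatory cytokines, and they can obscure a requirement for basal interferon signaling. The remedy in that case is to repeat the perturbation in polyvinyl alcohol medium, where cytokine levels stay low.

Here, the marrow went directly from the animal to the cytometer. The cells spent the whole period without the gene inside the mouse, so no culture medium could have compensated for its loss. A comparison of media is unnecessary, and the ordinary analysis applies.

Treat each mouse as one observation. Compare log-transformed stem cell counts per femur between genotypes, accounting for litter and sex, and convert the difference back to a ratio with a 95% confidence interval. If that interval excludes a biologically important reduction, conclude that the factor is not required to maintain phenotypic stem cell numbers over three months at steady state. Whether those cells repopulate normally is a separate question, answered by transplantation.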